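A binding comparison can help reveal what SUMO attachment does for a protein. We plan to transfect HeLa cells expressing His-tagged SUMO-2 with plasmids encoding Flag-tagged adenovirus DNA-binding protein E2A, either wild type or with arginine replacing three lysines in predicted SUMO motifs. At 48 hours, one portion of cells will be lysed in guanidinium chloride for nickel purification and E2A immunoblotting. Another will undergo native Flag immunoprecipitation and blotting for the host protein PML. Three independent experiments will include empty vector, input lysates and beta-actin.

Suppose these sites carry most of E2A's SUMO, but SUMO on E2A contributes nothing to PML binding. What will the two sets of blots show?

Guanidinium inactivates SUMO proteases and disrupts noncovalent complexes, so nickel recovers E2A that is covalently joined to His-SUMO-2. Native Flag immunoprecipitation instead collects E2A, modified or not, with its binding partners. Arginine prevents SUMO attachment while preserving the positive charge, so it usually leaves folding intact.

The nickel blots will therefore show a ladder of slower-migrating E2A bands for wild type and a much fainter ladder for the mutant. The Flag precipitates will contain similar amounts of PML relative to recovered E2A for both proteins. Empty vector should give only background, and inputs should show comparable PML and actin, with both E2A forms similarly expressed. The mutant loses most of its SUMO but keeps its PML binding.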